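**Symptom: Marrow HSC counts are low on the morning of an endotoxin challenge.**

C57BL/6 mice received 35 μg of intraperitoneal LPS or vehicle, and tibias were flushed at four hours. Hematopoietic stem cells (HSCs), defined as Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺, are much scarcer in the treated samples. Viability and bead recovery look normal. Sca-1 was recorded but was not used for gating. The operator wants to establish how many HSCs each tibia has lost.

**Likely cause:** Surface CD201 drops steeply by four hours after LPS. A definition that depends on it excludes HSCs that are still present, whether CD201 replaces Sca-1 or is added to it.

**Remedy:**

1. Remove CD201 from the gating hierarchy. This is the correction that matters most.
2. Apply one template to every file: live singlets, Lin⁻, c-Kit⁺ Sca-1⁺, and finally CD48⁻ CD150⁺.
3. Compute HSCs per tibia as (HSC events ÷ bead events) × beads added ÷ fraction of the tibia's marrow stained.
4. Divide that population using a CD201 fluorescence-minus-one control. List percent positive, intensity and both subset counts beside the total.

**Confirmation:** If the total is level while CD201⁻ cells rise and CD201⁺ cells fall, report a change in phenotype. If the total moves and Sca-1 or c-Kit histograms also shift, recount with and without Sca-1 to look for progenitors entering the gate.

**Limits:** Support for a level total is narrow and covers this dose, strain and interval. Other conditions need a pilot time course, because Sca-1 induction can inflate counts.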